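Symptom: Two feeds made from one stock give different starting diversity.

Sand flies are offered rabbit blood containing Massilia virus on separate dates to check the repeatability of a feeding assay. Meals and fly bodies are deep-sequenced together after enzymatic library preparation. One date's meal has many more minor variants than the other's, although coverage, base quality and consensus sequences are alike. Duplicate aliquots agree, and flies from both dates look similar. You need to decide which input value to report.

Likely cause: Guanine may have oxidized in one batch of blood. It then pairs with adenine during reverse transcription, producing rare G>U calls (G>T in reads) that can raise diversity severalfold without any acoustic shearing. These errors can pass quality, mate-overlap and strand-bias filters, and duplicates share the bias. Oxidation is inferred from limited mosquito data, so confirm the pattern in your samples. Steps 2 and 3 decide the matter.

1. Call variants separately in each sample at matched depth, keeping rare calls. Estimate background from any plasmid or transcribed RNA controls, remembering that they cannot reveal damage in blood.

2. Tabulate all twelve substitution types in genome orientation, without merging G>U and C>A. For each X>Y, record the variant count and the rate, which is Y bases at consensus X sites divided by total depth at those sites.

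3. Compare both meals, the flies and any blood-free stock. Plot calls along the genome, colored by type. Rare, scattered G>U enriched only in a meal suggests damage. An excess everywhere suggests a shared cause, such as library preparation. If spectra are comparable, skip the correction and seek another explanation.

4. If a meal is affected, report the unaffected one or sequence the stock. When neither is possible, exclude G>U within the frequency range showing the excess from both meals and flies. Mark those calls as uncertain, because some may be real. Avoid a general 2% cutoff, since real input variants may lie mostly below 1%.

5. Recompute diversity in every sample with and without G>U, including raw-count metrics such as Shannon entropy. Per-site nucleotide diversity is approximately 1 − Σp², where p is each allele's frequency. Check whether the meals now agree better and whether any difference from the flies remains.

Consensus sequences and common variants should be little affected.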